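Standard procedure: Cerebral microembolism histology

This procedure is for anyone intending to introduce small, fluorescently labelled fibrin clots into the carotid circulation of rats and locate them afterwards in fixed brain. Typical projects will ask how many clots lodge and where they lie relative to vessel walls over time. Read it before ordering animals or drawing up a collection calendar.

1. Schedule fibrin collection for about one hour after injection. Clots of 10-40 µm can be undetectable throughout rat brain vessels and parenchyma by the following day, so week-long mouse schedules may leave nothing to count.

2. Combine 10,000 clots with the minimum reliably findable number of contrasting polystyrene beads. Beads stay for a week, distinguishing poor delivery from later loss of clot signal.

3. Outline vessels with intravenous fluorescent tomato lectin (1 mg/kg, five minutes before perfusion fixation) and laminin staining, so that particle positions can be scored.

4. Reject animals with very low bead counts for the dose, because their injections failed. Never score missing clots as cleared or extravasated, since absence demonstrates neither.

5. Before adding later times, inspect a few rats at 1 and 24 hours, as persistence may vary with preparation. Correct the injection if beads are absent. Check the label and collect sooner if clots alone are absent at one hour. If they disappear overnight, stain for fibrin and collect early. Lengthen the series if they remain.

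6. Without that pilot, keep fibrin collection within the first hour, and follow extravasation with 15-25 µm beads on days one, three and seven.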